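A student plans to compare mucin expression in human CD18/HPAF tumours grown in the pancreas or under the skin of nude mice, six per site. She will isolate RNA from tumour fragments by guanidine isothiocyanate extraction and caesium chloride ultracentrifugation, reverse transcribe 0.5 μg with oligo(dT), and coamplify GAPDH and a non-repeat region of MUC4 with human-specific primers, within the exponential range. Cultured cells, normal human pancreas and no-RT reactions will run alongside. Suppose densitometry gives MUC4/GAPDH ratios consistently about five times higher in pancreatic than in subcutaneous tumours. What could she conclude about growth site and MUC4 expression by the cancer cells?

The same cell line was placed at both sites, so a consistent difference across six tumours per group points to an effect of where the cells grew. The no-RT reactions check for genomic DNA, and amplification within the exponential range makes the band ratios a reasonable semi-quantitative measure. A fivefold difference is well within what the method can resolve.

Tumour fragments also contain host tissue, so could the subcutaneous samples simply hold fewer cancer cells? That would lower the ratio if mouse RNA contributed to the GAPDH band. Here, however, the primers are human-specific. Extra stroma dilutes human MUC4 and human GAPDH together, leaving their ratio essentially unchanged, and any mouse pancreas attached to an orthotopic tumour adds to neither band. The ratio therefore reports on the cancer cells themselves.

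The cultured cells will help her describe the direction of the change, showing whether expression rose in the pancreas, fell under the skin, or both. Identifying the local signal responsible, or showing that MUC4 protein follows the transcript, would be a separate experiment.

She could conclude that growth site influences MUC4 expression in CD18/HPAF cells, which contain roughly five times more MUC4 mRNA, relative to GAPDH, when growing in the pancreas than when growing under the skin.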